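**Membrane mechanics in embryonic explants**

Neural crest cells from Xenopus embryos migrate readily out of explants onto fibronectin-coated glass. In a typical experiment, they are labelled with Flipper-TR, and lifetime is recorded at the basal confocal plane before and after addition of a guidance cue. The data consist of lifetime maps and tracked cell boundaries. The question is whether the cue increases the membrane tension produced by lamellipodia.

Comparing boundary and central lifetimes mixes two signals. Adhesion to glass lowers lifetime by roughly 0.25 ns relative to free membrane. Because the basal slice includes free membrane rising at the boundary, even stationary or retracting edges carry a 1–2 µm rim of high lifetime. Protrusion adds a much longer, roughly linear decline, and this is the feature to compare.

For each condition, select sectors advancing faster than 0.2 µm/min and bin lifetime to at least 10 µm inward where possible. Repeat the profiling in shape-matched cells, ideally micropatterned, treated with 8 µM jasplakinolide, 5 µM latrunculin B and 20 µM Y-27632. Calculate Δτ(d) = τ_untreated(d) − τ_arrested(d) at each distance d. Then compare slopes and absolute lifetimes beyond the point where the arrested profile flattens. Lacking matched controls, omit the outer 2 µm from fits.

These values derive from mammalian cells. In frog cells, confirm that the drugs stop edge movement, and measure the offset from upper membrane segmented about 3 µm higher. Conversion to tension requires calibration, since lipid composition also affects lifetime.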